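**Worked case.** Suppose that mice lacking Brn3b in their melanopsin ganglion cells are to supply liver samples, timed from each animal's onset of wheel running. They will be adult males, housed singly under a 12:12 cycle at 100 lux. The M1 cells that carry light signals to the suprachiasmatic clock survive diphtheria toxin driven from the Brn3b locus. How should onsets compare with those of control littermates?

**Solution.** The only evidence about expression here is a missing consequence of it. Any signal with requirements of its own can fail while the thing being sought is present. In proximity labeling, for instance, an enzyme tags nearby proteins with biotin, yet some true neighbors stay faint, possibly because they offer few sites for the tag.

To register in an ablation, a cell must both express Brn3b and accumulate a lethal dose. These M1 cells do the first, and probably fall short of the second. Calling them negative would lead us to expect normal onsets, and perhaps to mistake shifted sampling times for a liver phenotype.

The survivors make enough Brn3b to rely on it. Although M1 is the lowest-expressing subtype, deletion shrinks its somas and arbors just as it does those of M2 and M4. Expect the mice to entrain, but with earlier, more variable onsets and more running in the light. The size of the shift is poorly known, so first record three weeks of running in both genotypes, and use the last eight days to decide whether onset is steady enough to time the sampling.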